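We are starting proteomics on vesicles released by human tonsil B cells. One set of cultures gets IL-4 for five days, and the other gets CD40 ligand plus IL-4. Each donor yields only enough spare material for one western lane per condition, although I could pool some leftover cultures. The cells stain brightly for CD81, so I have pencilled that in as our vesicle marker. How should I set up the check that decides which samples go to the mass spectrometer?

The tetraspanins that a blot detects in B-cell vesicles can change with the stimulus, and surface staining does not reliably predict them. With mouse splenic B cells, seven days in IL-4 alone gives dependable CD9 but unreliable CD81 and CD63. CD81 becomes strong with lipopolysaccharide (LPS), and CD63 with LPS plus IL-4. CD9 is therefore the choice for those IL-4-only cultures. That evidence is narrow and qualitative, and your species, tissue, timing and activator differ, so you need to establish your own marker. Assuming CD81 could cost you a whole arm of usable samples.

1. Pool leftover cultures into one pilot per condition, keeping the conditions separate. Process cell-free medium in parallel, because serum can contribute CD9.
2. Clarify at 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes. Sediment the vesicles at 118,000 × g for 70 minutes.
3. Blot both pilots for CD9, CD63 and CD81 with antibodies against the human proteins, using about 10 µg per lane in non-reducing SDS buffer and a known positive for each antibody. This comparison matters most.
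4. Choose a marker that is clearly above the medium control in both conditions. If none is, qualify each condition with its own marker. If donor samples cannot supply 10 µg, find the lowest detectable load now.
5. Run the donor samples beside lysate and medium control, and check loading with Ponceau.
6. For CD9 or CD81, cut near 50 kDa, probing below for the marker and above for calnexin at about 90 kDa. CD63 can smear across that cut, so use the pilot to position it.
7. Accept samples with a clear marker signal and no detectable calnexin, provided the lysate shows calnexin. Confirm that the positive control worked before rejecting a blank lane.

Do not report an undetected tetraspanin as absent, since it may be present at low levels.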